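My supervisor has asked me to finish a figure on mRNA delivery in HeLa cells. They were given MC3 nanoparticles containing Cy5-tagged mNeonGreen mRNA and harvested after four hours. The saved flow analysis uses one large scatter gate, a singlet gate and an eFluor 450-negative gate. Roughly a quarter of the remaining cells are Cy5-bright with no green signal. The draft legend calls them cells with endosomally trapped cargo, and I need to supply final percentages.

I can't keep that legend until I know where the dark cells fall on scatter. MC3 particles can damage HeLa cells this early, leaving them loaded with cargo but barely expressing. Their forward scatter drops, and our large gate would include them. I could expect eFluor 450 to remove only about half, though that is established for just the 1:2,500 dilution.

So I'll back-gate that quadrant first, with untreated cells alongside. Then I'll repeat the treatment and compare our dye with propidium iodide at 5 µg/mL plus titrated Annexin V. That means unfixed cells, calcium-containing binding buffer, 15–30 minutes in the dark at room temperature, and dilution without washing. If the panel gets crowded, I'll treat parallel wells with unlabelled particles and non-fluorescent cargo.

Anything shifted left and stain-positive will be labelled damaged. I won't claim trapping for those cells, since they might instead fail at translation. My live denominator will be the stain-negative main population, where delay or poor escape remains plausible. The figure will show counts, frequency, uptake and expression for both populations, so readers can see any toxicity.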